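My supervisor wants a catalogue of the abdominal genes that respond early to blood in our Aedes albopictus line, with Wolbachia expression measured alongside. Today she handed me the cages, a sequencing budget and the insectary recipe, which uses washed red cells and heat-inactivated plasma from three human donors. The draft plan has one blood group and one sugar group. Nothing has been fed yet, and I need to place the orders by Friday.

Before ordering anything, I should ask whether this meal can stand for blood. A biting female swallows plasma whose proteins keep working inside her for hours. Our recipe knocks out some of that activity beforehand. My catalogue could misrepresent hundreds of genes, including ones for immunity, lipid handling and egg development, and miss a symbiont response altogether.

The essential purchase is therefore plasma that has never been heated. I will ask the supplier to confirm prompt freezing and name the anticoagulant, because EDTA suppresses complement. Each donor's plasma will be divided in two, with one part held at 56°C for 30 minutes. Each part then receives an equal volume from one batch of washed red cells. A hemolysis assay will show what complement activity remains.

Once PCR confirms infection in the line, I will offer both meals and sugar on the same morning, keeping donors matched across preparations. Four pools of five abdomens per diet is my minimum, to be revised from pilot variability. Collections will be at six and twenty-four hours.

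For sequencing I will request ribosomal depletion instead of poly(A) capture, with enough depth for a bacterial share near 0.1%. I will express Wolbachia as its reads per million host-mapped reads.

The catalogue will come from unheated against sugar. Beside it I will report unheated against heated, to show what preparation changes, and heated against sugar, to describe our house diet. Every estimate gets a confidence interval.

As a cross-check, I will measure groEL and a stable host reference by RT-qPCR and calculate 2^−(groEL Ct − reference Ct). Running qPCR on DNA will tell me whether bacterial numbers changed too.

I should not promise a difference. Support comes from very few conditions, and some microbes respond to either meal. Nor would a difference prove that complement is responsible, since heat alters other things as well.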